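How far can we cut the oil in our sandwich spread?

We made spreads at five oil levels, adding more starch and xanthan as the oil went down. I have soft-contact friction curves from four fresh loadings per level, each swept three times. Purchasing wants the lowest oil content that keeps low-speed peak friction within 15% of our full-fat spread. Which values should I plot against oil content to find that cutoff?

Plot three lines, one for each sweep number, and be sure to include the first. Each point should be the mean peak friction of your four loadings for that sweep alone, divided by the corresponding full-fat mean. See where each line exceeds 1.15, allowing for scatter.

The spread changes with every pass, and heavily thickened versions can shed more friction than full-fat ones. Pooling passes, or rejecting the first as running-in, could therefore justify removing too much oil. If the limit applies to barely worked spread, your cutoff must satisfy sweep 1.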